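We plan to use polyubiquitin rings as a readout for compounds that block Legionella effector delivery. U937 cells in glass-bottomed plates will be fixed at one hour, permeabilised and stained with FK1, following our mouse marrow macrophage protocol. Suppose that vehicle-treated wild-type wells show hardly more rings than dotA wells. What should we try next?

Your assay equates failing to see a local enrichment with its absence, in cells other than those it was set up for. Enrichment also becomes invisible when everything nearby carries the label, and turning up the gain brightens both together. FK1 binds polyubiquitin throughout the cytosol, so your vacuoles might be coated but indistinct. You could then abandon a sound readout, or blame effector delivery that is working.

Don't assume so, because findings on U937 masking are mixed. Intact U937 cells and marrow macrophages normally yield about 55–80% positive wild-type vacuoles.

First repeat wild type and dotA in intact cells of both hosts, at the same unsaturated exposure. If the macrophages fail too, check the bacteria and antibody. If they work, ask whether their rims would be visible against your U937 cytosol.

If that cytosol is too bright, stain isolated vacuoles. Gently break both hosts in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, and spin the postnuclear supernatant onto coated coverslips before fixing. If masking was responsible, wild-type U937 vacuoles should now separate from dotA, while the macrophage score stays about the same.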